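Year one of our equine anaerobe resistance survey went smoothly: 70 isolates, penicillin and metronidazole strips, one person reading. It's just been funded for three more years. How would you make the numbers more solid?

I would keep the strips but confirm penicillin-susceptible results, because strips can miss resistance in fastidious anaerobes. How often in equine isolates is uncertain.

Freeze every isolate at −80°C, identify it by MALDI-TOF, and send all, or resistant ones plus a random third of the rest, for reference agar dilution. Report the reference rate, adding missed resistance scaled up from any sample. Retest metronidazole resistance first, because a little oxygen can mimic it.

Run Bacteroides fragilis ATCC 25285 with every batch, and have a second person blindly read about 20% of plates, aiming for 90% agreement within one doubling dilution.

Count one isolate per species per horse episode, record prior antibiotics, and keep raw MICs, stating which breakpoints you borrowed from human medicine. At 20% resistance, 70 isolates give roughly ±9 percentage points and 280 give ±5, so make the pooled estimate your headline and treat yearly changes cautiously. Those margins exclude strip bias, so label unconfirmed penicillin rates as probable underestimates.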